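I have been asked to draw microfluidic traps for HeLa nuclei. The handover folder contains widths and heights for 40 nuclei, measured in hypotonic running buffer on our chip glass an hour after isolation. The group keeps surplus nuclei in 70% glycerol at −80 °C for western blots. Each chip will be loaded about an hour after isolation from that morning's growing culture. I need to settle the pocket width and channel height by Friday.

My first question is whether the measured nuclei represent the ones entering the chip. They might not if we were loading from the glycerol stock. Isolated nuclei frozen that way can remain roughly a quarter narrower and a third shorter after dilution, which would make traps based on fresh measurements too roomy.

But those tubes go to the blots. The chip gets nuclei isolated that morning, and the folder describes nuclei of the same age, in the same buffer, on the same glass. There is no storage step to account for, so I can use the measurements directly. Scaling them down would only give me tight pockets and invite clogging.

I will take each width as the mean of the long and short axes, look at the spread, and size the pockets to cover most of it with our normal clearance. The outlet gaps need to be narrow enough to retain the smaller nuclei. I will set the ceiling from the upper end of the measured heights, again with clearance, and send off the drawing.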